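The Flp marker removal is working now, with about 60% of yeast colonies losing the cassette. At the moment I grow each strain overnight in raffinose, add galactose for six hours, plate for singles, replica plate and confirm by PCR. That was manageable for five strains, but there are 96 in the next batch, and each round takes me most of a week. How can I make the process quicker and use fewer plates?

I'd move the whole batch into 96-well format and replace spreading and replica plating with small streaks and spots. At 60% loss, four colonies per strain give you a 97% chance of at least one marker-free clone.

Grow the strains overnight in deep-well plates, in 0.5 mL of medium with 2% raffinose, then add galactose to 2% for your usual six hours. Keep selection for the Flp plasmid if you use one, but not for the cassette. Streak eight strains per nonselective plate, which makes twelve plates. Spotting tenfold dilutions onto rectangular plates with a multichannel is quicker still, once you know which dilution gives singles.

After two days, pick four colonies per strain into water in four 96-well plates, keeping the original layout. Pin or spot onto selective and nonselective agar, with an unflipped parent as a control. The next day, run colony PCR across the scar on one marker-free clone per strain. Expect to repick two or three strains.

To save another day, try inoculating a few strains straight into raffinose plus galactose overnight. If loss exceeds about 90%, you can skip the marker test and go directly to PCR. If the Flp plasmid also needs to go and carries the only URA3, streaking on 5-FOA after nonselective growth handles that in the same step.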